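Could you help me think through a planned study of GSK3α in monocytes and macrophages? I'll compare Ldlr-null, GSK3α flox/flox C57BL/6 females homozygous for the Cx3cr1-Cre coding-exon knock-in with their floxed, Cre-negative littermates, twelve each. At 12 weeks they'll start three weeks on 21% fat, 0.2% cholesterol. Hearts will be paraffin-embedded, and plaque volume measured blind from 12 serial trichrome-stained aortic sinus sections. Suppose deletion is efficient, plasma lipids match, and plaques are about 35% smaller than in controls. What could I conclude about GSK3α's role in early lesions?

I'll follow the monocyte, since plaque after three weeks of this diet is mostly monocyte-derived foam cells. It starts in the marrow carrying loxP sites, but both groups have those, so any effect should cancel. It then expresses Cre, whose toxicity alone I'd expect to be modest. The insertion site matters much more: Cre replaces the Cx3cr1 coding sequence, so homozygotes lack CX3CR1, while their Cre-negative littermates have two working copies.

In blood, that cell can survive, die or enter the artery wall. CX3CR1 supports survival, particularly of Ly6C-low monocytes, and contributes to recruitment into lesions. Inside the wall, it helps macrophages persist as they accumulate lipid. Cells can therefore be lost at each stage regardless of GSK3α. CX3CR1 deficiency reduces mouse atherosclerosis without needing to change plasma lipids, by roughly enough to explain your whole 35%.

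Finally, paraffin processing extracts the lipid, but foam-cell outlines remain measurable with trichrome. Shrinkage should be similar in both groups, so I'd trust that the plaques really are smaller.

I could conclude only that combined CX3CR1 loss and GSK3α deletion reduces early lesions. GSK3α's contribution could be substantial or nil. I'd breed heterozygous Cre mice and compare GSK3α flox/flox with GSK3α wild-type littermates, all Ldlr-null and all carrying one Cre copy, since losing even one Cx3cr1 allele can matter. If you keep the homozygotes, you need homozygous Cre controls with unfloxed GSK3α, and the result would then describe GSK3α's role in the absence of CX3CR1.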